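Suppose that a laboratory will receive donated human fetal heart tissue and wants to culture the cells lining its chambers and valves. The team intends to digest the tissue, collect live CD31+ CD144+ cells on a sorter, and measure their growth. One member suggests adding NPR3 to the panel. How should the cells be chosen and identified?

Sorting data arise as antibody-stained cells pass a laser one at a time. Digestion has erased their location, leaving markers as the guide to their origin.

**1. What would the proposed panels collect?**

CD31 and CD144 collect vessel endothelium along with endocardium. Requiring NPR3 risks discarding valve cells, because in human fetal heart its RNA is present in chamber endocardium and undetected in valve endothelium.

**2. Which gate should be tried first?**

Take live CD144+ LEPR+ CLDN5− cells, using fluorescence-minus-one boundaries and unfixed CLDN5-expressing vascular cells as a staining control. Fetal endocardium, valves included, is enriched for LEPR RNA, whereas CLDN5 RNA marks vessels. These markers split live cells from a day 6 iPSC valve differentiation. Digested tissue needs its own pilot, so save CLDN5+ cells and total CD144+ cells too.

**3. What would justify using the fraction?**

By qPCR, it should exceed both saved samples in ADGRG6, ART4 and TMEM108, and fall below them in PDGFB, A2M and PREX2. If so, culture it as endocardial-enriched, and measure valve genes before claiming valve content.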